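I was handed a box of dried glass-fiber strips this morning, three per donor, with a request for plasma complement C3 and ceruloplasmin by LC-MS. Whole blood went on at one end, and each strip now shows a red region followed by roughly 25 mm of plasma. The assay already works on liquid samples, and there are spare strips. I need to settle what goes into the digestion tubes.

I'll measure from the red-cell edge and keep 5 to 20 mm as a single piece. Starting at the edge would inflate my answer, since that initial band can release close to twice the protein per area. Farther out the yield tapers slowly, so my cuts must match every time. Where a replicate reads high or low across proteins, I'll multiply by average total protein over that strip's total, saving raw values to preserve donor differences. This window isn't widely validated, so I'll first profile the spares in 5 mm steps.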